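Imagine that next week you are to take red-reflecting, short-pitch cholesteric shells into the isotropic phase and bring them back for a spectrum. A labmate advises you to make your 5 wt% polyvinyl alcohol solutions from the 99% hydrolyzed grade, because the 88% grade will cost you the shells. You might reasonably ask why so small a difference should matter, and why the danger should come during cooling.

Your labmate is right about what happens. In shells of 6OCB-1-ene/RM257/S5011 with HDDA, the system to take as your guide, the 87–89% grade carries them safely through heating, and then they burst within seconds of turning cholesteric again. At 98% hydrolysis or more, they hold. This is true for short and long polymer chains alike.

The reason is unsettled, and there are two candidates. Remember that 88% hydrolysis leaves about one unit in eight carrying an acetate group. On the first account, those groups mix into the isotropic liquid and get pushed out as order returns, leaving patches of surface unprotected. On the second, the molecules' anchoring at the surface changes, and the resulting elastic stress tears the shell.

Both lead you to the same bottle. You pay a price, since high hydrolysis largely or entirely removes the focal conic domains near clearing, and you should expect your red to return with an irregular texture. But your spectrum needs whole shells, so dissolve the 99% grade in hot water and put 5 wt% in both aqueous phases.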